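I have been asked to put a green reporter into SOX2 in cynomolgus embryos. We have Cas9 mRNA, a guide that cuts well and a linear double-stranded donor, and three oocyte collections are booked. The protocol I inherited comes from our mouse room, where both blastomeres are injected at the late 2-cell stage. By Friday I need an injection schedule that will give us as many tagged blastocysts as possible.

The timing is what I must change. The mouse 2-cell advantage does not appear to carry over to cynomolgus embryos. Could I wait for four cells, nearer their genome activation? No, I should expect zygotes to do best, two cells much worse and four cells worst. Cleaving monkey embryos may lack the mouse's long G2 and open chromatin, although that is untested.

So I will start checking six hours after sperm injection and deliver 1–3 pl once I see two pronuclei. The mix will contain Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor, with roughly 800-base arms, at 100 ng/µl.

For further gains, I will suppress the microhomology-mediated end joining that competes with homology-directed repair. That means adding CasRx mRNA at 100 ng/µl and three POLQ guides at 50 ng/µl each.

I will divide all three collections between POLQ and control guides, confirm knockdown by quantitative RT-PCR, count positive blastocysts per injected embryo and sequence both junctions. Evidence for the stage ranking is narrow, but I would only inject later if that beat zygotes injected alongside.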